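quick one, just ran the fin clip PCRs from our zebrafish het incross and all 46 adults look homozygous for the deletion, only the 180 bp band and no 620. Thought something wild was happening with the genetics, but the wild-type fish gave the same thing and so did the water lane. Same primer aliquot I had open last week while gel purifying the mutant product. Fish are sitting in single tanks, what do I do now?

That's almost certainly carryover of last week's mutant product, most likely in the primer aliquot. The short template outcompetes the 620 bp allele, so this run tells you nothing about genotypes.

Bin that aliquot and any water, buffer or mix that was open with it. Clean the bench, racks and pipette exteriors with fresh 10% bleach, then water. Set up away from the gel area with filter tips and pipettes that haven't handled product. Dilute new primers from stock, or reorder if that was exposed too.

First test just water, a freshly extracted wild type, a known het and three or four existing lysates. You want blank water, only 620 in the wild type and both bands in the het. Include the old wild-type lysate too: if it gives only 620, rerun all 46 from the existing preps. If it still gives 180 while the fresh controls behave, the lysates are contaminated and you need new clips. If water stays positive, use a primer outside the old amplicon, so the carryover cannot amplify.

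Keep the fish in their labelled tanks, with feeding and water changes or flow under your facility's rules, since this should take only a day or two. Expect roughly 11 or 12 homozygotes if they survive normally.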